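How do you know that you broke only what you meant to break? One membrane enzyme both cuts proteins and shelters a partner by holding it. Mutate its cutting residues and the partner dwindles, apparently proving that cutting sustains it. In fact, those residues also provide the grip.

Cancer pharmacologists face something similar. A mutation intended to stop the enzyme BRAF from pairing up also loosens its hold on certain drugs. When a drug's effect fades, pairing can get too much credit. Both tools have a side effect that produces the very result being sought.

Consider, then, a plan from RNA biology.

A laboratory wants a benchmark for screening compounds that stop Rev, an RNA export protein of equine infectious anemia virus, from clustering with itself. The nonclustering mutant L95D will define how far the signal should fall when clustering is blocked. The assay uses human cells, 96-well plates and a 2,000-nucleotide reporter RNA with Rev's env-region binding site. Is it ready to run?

Clustering is the intended casualty here, as cutting and pairing were above. The unintended one happens to be the protein's address: L95D fails to localize properly to the nucleus, where its cargo waits. The benchmark would promise a collapse in signal, while a compound that blocked only clustering might have little effect and be discarded.

The plan needs a different mutant first. One choice is L95D with a nuclear delivery tag, the SV40 localization signal, on its C-terminal end, although delivery recovers only partly. Another is E109K, which goes to the right place but still clusters somewhat. The laboratory should check their location by microscopy and try them on the actual screening RNA. Reliance on clustering tends to increase with length, so a reporter nearer 5,000 nucleotides may serve better, and would need its own benchmark.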